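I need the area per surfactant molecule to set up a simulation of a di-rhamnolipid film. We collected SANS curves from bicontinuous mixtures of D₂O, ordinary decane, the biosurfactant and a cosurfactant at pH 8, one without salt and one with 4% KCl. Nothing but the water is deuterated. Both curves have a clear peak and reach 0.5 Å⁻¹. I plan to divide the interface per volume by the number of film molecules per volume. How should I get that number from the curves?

Establish first whether each curve can supply an area. Hydrated sugar headgroups probably add scattering that a single blurred interface cannot describe. A Porod fit then lowers the roughness t and inflates S/V, and your molecular area inherits the error.

Obtain the period d from a Teubner–Strey peak fit. Subtract an independently constrained background, fit I = Kq⁻⁴exp(−q²t²), and plot q⁴exp(q²t²)I against q. Look for a plateau beyond the peak. Salt-free, charged di-rhamnolipid may instead show a shoulder that survives reasonable changes in background and t. Do not crop it out.

Calculate S/V = πφ(1−φ)K/Q, with Q = ∫q²I dq and φ the oil fraction of oil plus water. Then (d/2)(S/V)/[φ(1−φ)] should be about 6–7. Values of 8 or more suggest inflation.

With a plateau, call your molecular area apparent. Without one, withhold t and the fitted area, and start the simulation from the model-dependent estimate S/V ≈ 14φ(1−φ)/d. Do not borrow the salted sample's area, because salt changes it. The bias is inferred from comparisons, so simulate a range of areas.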